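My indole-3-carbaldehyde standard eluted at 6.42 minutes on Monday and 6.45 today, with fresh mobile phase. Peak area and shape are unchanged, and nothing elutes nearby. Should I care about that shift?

No. A shift of 0.03 minutes is about two seconds, or 0.5%, which is normal between days and batches of mobile phase. With unchanged area and shape and nothing eluting nearby, it won't affect identification or quantification.

Carry on with your samples, matching their peaks to the standard run on the same day. A retention window of about 2%, or roughly 0.13 minutes either side, will comfortably cover this variation unless your method specifies a tighter one.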